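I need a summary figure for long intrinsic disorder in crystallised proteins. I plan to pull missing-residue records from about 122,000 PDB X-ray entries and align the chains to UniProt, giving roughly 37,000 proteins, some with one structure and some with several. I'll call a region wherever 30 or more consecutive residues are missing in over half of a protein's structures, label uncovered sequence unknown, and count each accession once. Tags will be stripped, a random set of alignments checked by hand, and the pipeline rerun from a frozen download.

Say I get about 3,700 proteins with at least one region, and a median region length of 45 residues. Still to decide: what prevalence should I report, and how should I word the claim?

Dividing 3,700 by 37,000 gives 10%, so I need to settle what that fraction describes.

I first wonder whether the majority vote inflates it by including segments that are sometimes ordered. The vote changes nothing for proteins with one structure, and with two, both must lack the segment. Only proteins with three or more can qualify despite an ordered example, and even then the segment is usually missing. To bring 10% down to 8%, some 740 proteins would have to depend entirely on mistaken calls of this kind. That seems unlikely, especially since folding on binding is ordinary behaviour for disordered regions. I would keep the rule, with only structures whose constructs contain the segment voting, as the unknown label implies.

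I then consider how far the figure extends. Flexible regions are often trimmed before crystallisation, and highly disordered proteins rarely crystallise, so prevalence in full-length proteins is probably substantially higher. Conversely, some missing stretches are mobile folded domains. Labelling uncovered sequence unknown is correct, but a protein without a call still has only no region detected in the part examined. These limits call for precise wording and leave the count usable.

I would report about 10% and write: "Of approximately 37,000 proteins represented in PDB X-ray structures, about 3,700 (10%) contain at least one long disordered region within their crystallised constructs, defined as 30 or more consecutive residues lacking coordinates in more than half of the structures covering them. The median region length is 45 residues. Each UniProt accession was counted once, and sequence outside the constructs was treated as unknown, so this figure does not estimate prevalence in full-length proteins or whole proteomes."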